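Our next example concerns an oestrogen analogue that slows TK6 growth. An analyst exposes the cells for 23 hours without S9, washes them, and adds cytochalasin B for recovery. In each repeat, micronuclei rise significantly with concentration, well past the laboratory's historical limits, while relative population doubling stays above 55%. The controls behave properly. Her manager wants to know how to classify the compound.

Most of you would call it positive straight away, and you would be right. Timing becomes a worry when a compound that slows cycling gives a negative after one day. Then you would expose for 48 hours and follow with about 23 hours in cytochalasin B, because recovery alone may reveal nothing. But her 23-hour treatment has already produced a reproducible, concentration-related increase at acceptable toxicity. Nothing has been missed, and a longer exposure is unnecessary. She reports a positive without metabolic activation and states the schedule she used.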